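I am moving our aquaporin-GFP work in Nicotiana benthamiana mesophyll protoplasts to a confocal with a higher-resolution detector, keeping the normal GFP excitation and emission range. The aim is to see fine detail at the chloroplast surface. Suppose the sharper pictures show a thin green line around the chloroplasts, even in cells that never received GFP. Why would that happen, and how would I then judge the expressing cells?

That line would be fluorescence from the chloroplast itself. In these protoplasts it shows up in the green channel, looks like envelope labeling and persists at higher resolution. Sharper optics tell you where light originates, but they do not identify the emitter.

The responsible pigment is unknown. Chlorophyll bleed-through is one untested idea, and flavins or carotenoids are other candidates. You therefore cannot count on a red-blocking filter or red-channel subtraction to fix it.

Take the expressing cells to a lifetime microscope. Record the decay at a plainly labeled plasma membrane, and ask whether the thin line contains a matching component. If it does not, the envelope has no GFP that you can detect.

On your new detector, also compare expressing and GFP-free cells at fixed settings, with identical infiltration and processing, using many cells from two preparations. This reveals how strong the background is, although it cannot name the pigment.

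Claim the envelope if the line has GFP's lifetime or far outshines the controls, and markers place it there. Failing that, report only the unmistakable location.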